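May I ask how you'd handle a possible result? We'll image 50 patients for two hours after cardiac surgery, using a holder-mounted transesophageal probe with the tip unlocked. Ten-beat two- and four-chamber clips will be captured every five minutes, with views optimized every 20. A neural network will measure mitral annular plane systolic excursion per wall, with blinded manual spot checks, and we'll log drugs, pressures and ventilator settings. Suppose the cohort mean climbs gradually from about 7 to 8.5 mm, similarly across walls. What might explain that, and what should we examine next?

A 1.5 mm rise is about 20% of the starting excursion, so the first question is whether imaging geometry could produce it. An unlocked probe can drift, and readjustment could restore excursion lost to misalignment. However, that should create a 20-minute sawtooth with effects differing among walls and patients. Explaining the whole rise through angle alone would require correcting roughly 35 degrees of initial misalignment across the cohort. With repeated optimization and a gradual, uniform increase, this is unlikely.

A more substantial concern is equating excursion with contractility. Filling, afterload, heart rate, pacing and inotropes all change after surgery and can plausibly move MAPSE by a millimetre or more.

The likeliest reading is a real improvement in global long-axis shortening, consistent with recovery from stunning and helped by changing load or support. Next, examine each patient's trajectory against arterial and filling pressures, fluids, vasoactive doses, rhythm, temperature and PEEP. A rise that persists with stable loading and steady or falling inotropes favours myocardial recovery, whereas changes following interventions favour a haemodynamic explanation. Confirming the trend in clips taken just after optimization, and in the manual measurements, should settle the residual imaging concern.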